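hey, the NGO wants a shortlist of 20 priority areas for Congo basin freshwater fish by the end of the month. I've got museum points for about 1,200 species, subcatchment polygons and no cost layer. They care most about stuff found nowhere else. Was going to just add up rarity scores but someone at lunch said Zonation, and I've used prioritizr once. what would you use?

I'd use prioritizr, since you've tried it and it can pick exactly 20 areas that complement each other. Summed rarity can keep picking neighboring subcatchments with the same endemics.

Clean the names and coordinates, assign the points to subcatchments, and give every unit a cost of 1. Use the minimum shortfall objective with a budget of 20, binary decisions and the free HiGHS solver. Start with a target of one occupied subcatchment per species, and weight species by 1/(A + c), where A is their occupied subcatchment area and c is a constant that limits the weight of undercollected fish. Check endemism against FishBase or the IUCN Red List, and drop or downweight fish that also live outside the basin, since one Congo record can make a widespread species look unique.

The main trap is collecting bias toward places like Kinshasa and Kisangani. The right c is uncertain for fish, so map summed weights at 0, 5,000, 15,000, 60,000 and 120,000 km², and take the smallest that fades isolated collecting sites while keeping known small centers. Rerun with different weights and without single-record species, present the areas that keep appearing as the strongest picks, and get a Congo fish specialist to look them over. Give the NGO the endemics for each area, and mark unsampled areas as unknown.

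Zonation is better if they want the whole basin ranked, but it isn't worth learning for this deadline. Summed rarity is still a useful cross-check. If the solver gives you trouble, pick the top-scoring unit, remove its species, rescore and repeat until you have 20.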